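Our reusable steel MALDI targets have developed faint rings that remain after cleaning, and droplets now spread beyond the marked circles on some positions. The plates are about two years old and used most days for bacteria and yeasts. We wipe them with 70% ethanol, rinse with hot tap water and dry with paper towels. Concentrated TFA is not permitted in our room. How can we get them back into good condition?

The likeliest cause is a film of protein and tap water minerals, which ethanol won't remove. Use 4 M guanidine hydrochloride, the usual substitute for TFA in target cleaning.

Cover the plate with 70% ethanol for five minutes, rinse with hot water and wipe with ethanol on a lint-free tissue. Wearing gloves and eye protection, rub about 100 µL of the guanidine solution over all positions, then rinse thoroughly with deionised water, since leftover salt suppresses the signal. Air-dry for at least 15 minutes. Repeat for stubborn rings. From now on, do this weekly, always finish with deionised water and drop the paper towels, which can scratch and leave residue.

To check the result, spot matrix alone on the worst positions, and your test standard on both good and bad ones. Faint rings are harmless if droplets stay put, blanks give no identification and the standard passes. If droplets spread everywhere, try fresh matrix and solvent.

Positions that still spread after two or three cleans are probably worn, and a hand lens may show scratches. Don't polish them. Skip those positions, since spreading risks mixing samples, and replace the plate or move to disposable targets if there are many.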